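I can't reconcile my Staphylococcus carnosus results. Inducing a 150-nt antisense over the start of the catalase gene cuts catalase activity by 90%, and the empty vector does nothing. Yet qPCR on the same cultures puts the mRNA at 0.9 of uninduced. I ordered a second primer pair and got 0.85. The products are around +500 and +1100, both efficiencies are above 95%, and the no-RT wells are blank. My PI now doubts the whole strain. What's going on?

Your strain is very probably fine. Both amplicons sit far downstream of the antisense, so they share a blind spot. The mRNA can be cut where the antisense pairs while the rest survives and still amplifies.

Rerun your cDNA, if random-primed, with a forward primer well inside the targeted region and a reverse primer wholly beyond it. This detects RNA intact across the site without amplifying the antisense. Confirm that pure plasmid gives no product and that inducer doesn't shift the empty-vector signal.

Local loss doesn't happen in every system, so compare all three pairs. A drop in only the new one supports it. Antisense can also interfere with the assay, so check that equal amounts of induced and uninduced RNA, mixed before reverse transcription, give their linear average. If nothing drops, the antisense is probably stopping ribosomes loading without getting the mRNA destroyed.

Either way, report a 90% reduction in catalase activity, provided it's normalised to total protein or cell density and the empty vector had the same inducer and was harvested at a similar OD.

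If your PI wants more, measure catalase protein by western blot or targeted mass spectrometry. It should fall roughly in line with activity. To show specificity, fuse the catalase leader and early codons, including the whole targeted stretch, in frame to a reporter under a constitutive promoter. The antisense should silence that fusion and spare one with an unrelated leader.

Only if the protein is unchanged would I look elsewhere, starting with heme supply, which catalase needs for activity. Otherwise, carry on using the strain.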